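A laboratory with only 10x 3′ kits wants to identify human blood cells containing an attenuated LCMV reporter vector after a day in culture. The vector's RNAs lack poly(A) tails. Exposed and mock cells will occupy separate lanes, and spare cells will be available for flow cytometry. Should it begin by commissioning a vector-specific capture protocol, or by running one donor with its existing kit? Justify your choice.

Misassigning cells between treatments is little concern, because the lanes are separate.

The real issue is whether a molecule without the intended capture site must escape capture. It need not, because primers can bind at places their designers never intended, and the resulting reads stay hidden if the reference omits them. Assuming that oligo-dT ignores this vector could therefore mean paying to replace chemistry that works.

With the 5′ kit, unmodified oligo-dT detects LCMV vector RNA in roughly a third of monocytes a day after exposure at a multiplicity of one. Internal priming is a possible explanation. The 3′ kit presents its primer differently and reads the other end of the cDNA, so similar performance is plausible but unproven.

The laboratory should therefore run the single donor first. It should sequence at least 30,000 reads per cell, and align both lanes to a human reference extended with annotated NP, GP, L, Z and reporter coding sequences. Useful capture should appear as signal concentrated in monocytes and dendritic cells, with negative mocks and little in empty droplets. Only if that signal stays poor despite clear reporter fluorescence should it commission custom capture.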